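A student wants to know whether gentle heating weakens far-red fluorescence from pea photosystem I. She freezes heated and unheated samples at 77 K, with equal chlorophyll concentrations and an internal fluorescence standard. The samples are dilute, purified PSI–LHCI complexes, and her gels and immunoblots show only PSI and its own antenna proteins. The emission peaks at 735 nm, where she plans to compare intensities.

**1. When would 735 nm be a poor choice?**

In frozen leaves, PSII emits a long tail beneath and beyond the PSI band. There, one detects PSI where Fv/Fm is lowest, near 750 nm, and fits the remaining PSII share.

**2. Does that concern apply to her samples?**

It does not. Her purified complexes contain no PSII, so there is no PSII tail to avoid or subtract.

**3. How should she proceed?**

She should read the peak at 735 nm, divide by the standard's signal, and compare replicates of the two treatments as planned.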